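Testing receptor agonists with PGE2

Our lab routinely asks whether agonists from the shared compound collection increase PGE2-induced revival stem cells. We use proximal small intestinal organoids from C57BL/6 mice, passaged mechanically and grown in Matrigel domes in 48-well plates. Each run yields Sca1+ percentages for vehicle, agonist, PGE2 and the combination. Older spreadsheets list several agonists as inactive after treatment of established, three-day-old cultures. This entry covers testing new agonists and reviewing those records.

These percentages arise from both the treatment and the culture's own response to plating. YAP, which drives the revival state, becomes active unaided during approximately the first 72 hours and then declines. An agonist that sustains YAP can therefore enhance PGE2 when added on Day 1 yet do nothing on Day 3. PGE2 works on both days, though more strongly early, so a passing PGE2 control cannot certify a negative.

1. **Plate on Day 0 and add agonist or vehicle on Day 1.** This matters most, because waiting for a quiet baseline can erase the effect.
2. **Stain spare untreated domes for nuclear YAP daily through Day 4.** Cultures vary, and dosing must precede the decline in yours.
3. **Refresh on Day 2 with or without 500 nM PGE2.** Use less if induction saturates, since a ceiling conceals enhancement.
4. **Carry 500 µM melatonin through the same schedule.** It checks whether the run can detect potentiation.
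5. **Harvest all groups on Day 3 and score Sca1 among live cells.** Matching their ages controls for the passaging background.
6. **Calculate (combination − PGE2) − (agonist − vehicle) for each biological replicate.** This removes the agonist's independent effect, and reproducibly positive values indicate more than additivity.
7. **Confirm hits with Clu expression and assay death directly.** Sca1 is only one marker, and poor budding may be reversible quiescence.
8. **Compare Day 1 and Day 3 starts for hits and important negatives.** Keep exposures equal and measure active YAP and its targets. An effect seen only early points to maintenance of existing activity.
9. **Relabel the old inactive entries as "negative on Day 3, untested early."** Retest them on Day 1 before changing doses or discarding stocks.

The evidence for this window is limited to high-dose melatonin in mouse organoids, and an effect on YAP retention or stability is inferred. Direct YAP activators and agonists using other pathways may work late. Run a separate time course for colonic, human or freshly reinjured cultures.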